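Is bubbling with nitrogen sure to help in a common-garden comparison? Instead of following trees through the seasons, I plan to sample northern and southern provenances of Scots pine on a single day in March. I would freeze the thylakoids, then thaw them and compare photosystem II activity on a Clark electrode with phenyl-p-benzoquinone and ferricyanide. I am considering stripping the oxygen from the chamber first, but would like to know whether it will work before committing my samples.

Yes, you can count on it helping here. The benefit is established for freeze-thawed Scots pine thylakoids, and grouping the trees by provenance leaves you with that same material.

Without purging, the membranes can consume oxygen in the light even with both acceptors present. Early spring is when this uptake is stronger, so traces can go negative despite working photosystem II. You could not tell whether a low-ranking provenance made less oxygen or consumed more, and a dark baseline would not settle it.

Bubble nitrogen through the buffer and acceptors until the signal is zero, and add the same amount of chlorophyll each time. The sample brings in some oxygen, for which a workable fix is 8–10 more seconds of bubbling, back to zero. Turn off the gas, seal the chamber and illuminate for 60 seconds. Expect slow net evolution from March material.

Purging does not give you gross production, because the oxygen evolved could feed uptake again. Purge every sample from both provenances in the same way, and report the comparison as net yields.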